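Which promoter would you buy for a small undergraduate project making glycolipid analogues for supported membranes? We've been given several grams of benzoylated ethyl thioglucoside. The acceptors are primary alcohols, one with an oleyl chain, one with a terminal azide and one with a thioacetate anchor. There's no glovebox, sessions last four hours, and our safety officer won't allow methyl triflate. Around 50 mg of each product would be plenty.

I'd buy TMSOTf and convert your thioglucoside to the trichloroacetimidate, for which you also need NBS, trichloroacetonitrile and DBU. The usual direct promoter, NIS with triflic acid, should suit the azide but can attack the oleyl double bond and the thioacetate. The imidate needs only catalytic acid, so one method covers all three, and the benzoates still give you beta products. TMSOTf is corrosive and moisture sensitive, but it isn't a methylating agent, and septa and a nitrogen balloon are enough.

In the first session, hydrolyze 2 g of thioglucoside with about 3 equivalents of NBS in 9:1 acetone/water, following it by TLC, and wash with thiosulfate and bicarbonate. In the second, treat the dried hemiacetal with 10 equivalents of trichloroacetonitrile and 0.2 of DBU in dry dichloromethane for one to two hours, then pass it through a short silica column. Do both in the hood, and store the donor in dry portions in the freezer.

For each coupling, use 0.3 mmol of alcohol and about 270 mg of donor (1.2 equivalents) in 4 mL of dry dichloromethane with activated 4 Å sieves. Stir for 20 minutes, cool in ice, and add 0.1 equivalent of TMSOTf, most easily measured as a fresh dilute solution. Expect it to finish within an hour or two, then quench with triethylamine and leave the column for the next session. If you get orthoester, use a little more acid and let it reach room temperature. Start with the azide as the practice run.

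Remove the benzoates with sodium methoxide in methanol, adding THF for solubility and allowing it to run overnight. This also cleaves the thioacetate, so deprotect that compound under nitrogen shortly before use and reduce any disulfide with TCEP.

If two preparatory sessions are too many, use NIS with catalytic TMSOTf directly on the azide and on a bromoalkanol, displacing the bromide afterward with potassium thioacetate. The thioacetate alcohol may also couple directly if you add it only after the donor has consumed one equivalent of p-toluenesulfenyl chloride with AgOTf at −78 °C, but that reagent keeps poorly and the method is fussier for beginners. I'd still use the imidate for the oleyl compound.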